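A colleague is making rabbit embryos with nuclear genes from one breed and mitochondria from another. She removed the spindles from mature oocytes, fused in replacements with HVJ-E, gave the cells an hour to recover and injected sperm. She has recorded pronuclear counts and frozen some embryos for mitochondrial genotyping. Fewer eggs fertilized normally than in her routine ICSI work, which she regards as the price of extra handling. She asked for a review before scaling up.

The most useful change to test is giving the sperm before the new spindle. In mice, aspiration and fusion can activate oocytes even when HVJ-E is used, probably through calcium entry. A recovery hour then lets meiosis resume without sperm. A freshly fused membrane may also withstand injection poorly.

She should pilot this sequence in batches small enough to finish without waiting.

1. Inject the intact recipient, keeping clear of its spindle.
2. Transfer it immediately to about 2.5 µM cytochalasin B for 5–10 minutes. Keep the dose low, since residue can prevent polar body extrusion.
3. Remove its spindle with a pipette of 15 µm inner diameter.
4. Collect the donor spindle with a 12 µm pipette. In a 5:3:2 mixture of 10% polyvinylpyrrolidone, serum substitute and cytochalasin medium, push out the cytoplasm on each side in turn and swing it off without breaking the membrane. This limits mitochondrial carryover.
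5. At once, expose half of this karyoplast to HVJ-E for 40–60 seconds, place it under the zona and hold it against the egg for 3–5 minutes.
6. Wash thoroughly after fusion and culture.

Normal fertilization is the number of zygotes with two pronuclei and a second polar body divided by the number reconstructed. Carryover is spindle-donor mitochondrial DNA copies divided by total copies, measured by digital PCR.

These settings and the case for this order come from one laboratory's mouse work, and experience elsewhere is mixed. Rabbit eggs may need different pipettes or doses. She should compare both orders in the same sessions at equal oocyte age, with about 80 per arm and ICSI-only controls. Staining tubulin and DNA in a subset, including eggs at the end of her recovery hour, will show whether anaphase is starting early. She should switch if injecting first brings fertilization closer to the controls.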